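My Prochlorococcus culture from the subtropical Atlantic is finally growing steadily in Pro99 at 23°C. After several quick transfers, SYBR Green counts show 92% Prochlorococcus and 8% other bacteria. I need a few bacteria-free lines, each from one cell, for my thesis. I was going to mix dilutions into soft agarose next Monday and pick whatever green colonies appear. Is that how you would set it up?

Those colonies often stay contaminated, probably by swimming bacteria, yet Prochlorococcus often needs bacteria nearby. Put 100,000 live Alteromonas per mL into 0.3% Pro99 agarose containing 1 mM fresh sulfite and 6 mM bicarbonate. Top it with a 0.2 µm filter, which admits only their chemical help. Immediately spot 10 µL drops at 125 cells/mL, and dry them completely under laminar flow so contaminants cannot swim. After four to six weeks, roughly 1.25 colonies per spot supports clonality. Verify purity by broth and staining. Success varies by strain, so be ready to change helpers.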